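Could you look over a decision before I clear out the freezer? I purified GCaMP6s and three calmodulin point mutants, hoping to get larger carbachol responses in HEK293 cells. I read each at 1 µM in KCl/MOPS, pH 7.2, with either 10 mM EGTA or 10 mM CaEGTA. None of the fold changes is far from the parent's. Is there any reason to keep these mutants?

Keep them until you have compared them with magnesium, which cytosol contains and your buffers lack. Millimolar Mg²⁺ can brighten calcium-free GCaMP severalfold while leaving saturated fluorescence unchanged. One substitution can greatly alter that effect, so your near tie could conceal a large cellular difference in either direction.

Repeat both readings for all four proteins with and without 1 mM free Mg²⁺, allowing for chelation by EGTA. Rank them by saturated divided by calcium-free fluorescence with magnesium present. The evidence covers only a few related sensors, so confirm the leaders beside the parent using ionomycin and carbachol.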